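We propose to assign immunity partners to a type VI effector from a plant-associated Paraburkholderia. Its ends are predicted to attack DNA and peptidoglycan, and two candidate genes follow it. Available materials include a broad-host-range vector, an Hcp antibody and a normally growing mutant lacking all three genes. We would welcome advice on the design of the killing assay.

Review: Self-poisoning after immunity deletion is the customary objection, but this mutant lacks the effector too and grows normally.

My concern is the temptation to treat "unprotected" as meaning "sensitive". Wherever the two differ, neither an attack nor its neutralisation produces a signal. Using only this mutant as prey could therefore reduce two real pairs to one. That happens, by an unknown mechanism, with an Aeromonas effector, and is an untested possibility here.

Since a delivered, active domain may spare its own species despite loss of immunity, the authors should budget for foreign prey as well. They should confirm its susceptibility by expressing each domain, with periplasmic targeting for the peptidoglycan enzyme. They will need an attacker deprived of its other antibacterial effectors, still secreting Hcp, so that those cannot mask the result. Each truncation should then meet both species carrying vector, either candidate or both, with a partner assigned when only one candidate protects.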